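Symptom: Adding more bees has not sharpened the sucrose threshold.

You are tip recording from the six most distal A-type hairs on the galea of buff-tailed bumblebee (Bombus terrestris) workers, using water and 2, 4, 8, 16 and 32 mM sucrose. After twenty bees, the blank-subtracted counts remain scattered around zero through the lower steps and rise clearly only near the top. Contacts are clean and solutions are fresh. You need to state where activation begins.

Likely cause: Half your recordings come from hairs 4–6, counting from the tip, which respond more strongly to water. Their water spikes cannot be told apart from the main sugar neuron's. Solutes suppress this firing, so sucrose probably removes water spikes while adding sugar spikes, flattening the subtracted curve. An additive position term cannot follow that changing background, and skipping the blank makes water look like sugar.

Fix: Reanalyze hairs 1–3 alone, and record those three in every future bee, water first, with contacts at least three minutes apart. Score the window from 0.1 to 1.1 seconds after the artifact, counting any doublet under 2.5 ms as one main-neuron spike. Fit the unsubtracted counts with `spikes ~ concentration + (1|bee) + (1|bee:hair)`, entering concentration as a factor. State the first step significantly above water after multiplicity correction, and the one beneath it.

Check: The positional evidence is narrow, and the size of the threshold shift is unknown. Before refitting, plot your blanks by position and use a lactose series to see how the leftover background behaves.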